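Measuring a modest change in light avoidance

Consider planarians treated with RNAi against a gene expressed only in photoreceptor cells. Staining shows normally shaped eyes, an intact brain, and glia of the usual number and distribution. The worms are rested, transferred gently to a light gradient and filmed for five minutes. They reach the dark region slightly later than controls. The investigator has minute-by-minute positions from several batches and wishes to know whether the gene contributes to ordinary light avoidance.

The normal glial staining determines how these data should be handled. When glia are depleted, testing rested worms can understate an impairment that appears only after prolonged activity. Such animals are best assayed before and after about 20 minutes of shaking under direct light. Here the glia are present and the target is confined to photoreceptors, so that concern does not arise. The rested assay suits the question, and the existing recordings can be analyzed in the standard way.

Assign higher scores to darker positions and include every animal, whether or not it reached the dark region. To establish whether each group avoids light, test its mean position against the arena midpoint at each minute after the start, using one-sample t-tests with Bonferroni correction. Then compare knockdowns directly with controls in a model that allows for batches and repeated measurements. Speed and heading help show whether any lag reflects slower travel or less accurate steering. Report the difference with its confidence interval, and read a small difference as a small effect under these lighting conditions.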